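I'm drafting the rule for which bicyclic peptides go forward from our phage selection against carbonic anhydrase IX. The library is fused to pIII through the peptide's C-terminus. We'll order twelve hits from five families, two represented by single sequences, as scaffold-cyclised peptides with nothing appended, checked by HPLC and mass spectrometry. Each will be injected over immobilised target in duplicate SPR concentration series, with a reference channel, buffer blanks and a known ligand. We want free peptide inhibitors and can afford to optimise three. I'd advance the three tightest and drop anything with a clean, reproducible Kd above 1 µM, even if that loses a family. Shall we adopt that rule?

A bicyclic peptide of around 2 kDa binding a target of 40 to 50 kDa should give roughly 40 response units per thousand immobilised. Even with half the surface inactive, that is far above instrument noise, so a 1 µM binder is unlikely to be missed. Your reference channel and blanks cover bulk shifts and drift, the known ligand would expose a dead surface, and HPLC and mass spectrometry cover failed synthesis.

Some hits may bind much more weakly than their enrichment suggests. A phage can carry up to five copies of the peptide, and avidity can be worth orders of magnitude. Removing pIII may also remove useful contacts or expose a terminal charge. But you want free peptides, so affinity that depends on the fusion is of little use to you. The two singleton families could have better members you haven't sampled, yet going from several micromolar to tens of nanomolar means a hundredfold improvement, and with three places for five families, at least two must go anyway. I see no reason to soften the cutoff.

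The larger uncertainty is where the peptides bind. The catalytic domain has roughly 100 square nanometres of surface, a peptide covers perhaps five to eight, and the mouth of the active site accounts for only a few. Selected peptides tend to favour clefts, so your odds are better than those areas suggest, but nothing you describe requires binding there. A 10 nM binder on the far face would outrank a 100 nM inhibitor, and if your three tightest are relatives, they could all share that defect. Finding out would take a day or two and a small fraction of the peptide already ordered, against months of optimisation.

Adopt the 1 µM cutoff, even if it loses a family, but put the survivors through a CO₂ hydration assay at concentrations well above their Kd and the enzyme concentration. Advance the three tightest that inhibit, passing over any that leave activity intact. If none inhibits, return to selection with elution by an active-site ligand.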